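Visceral fat taken from a fed rat six hours after lights-on responds to angiotensin II by lowering its lipoprotein lipase mRNA. Fat taken at lights-on appears not to, probably because a signalling protein is then scarce. Uniform culture conditions leave intact a difference established before culture began, a possibility with any recently transferred living material.

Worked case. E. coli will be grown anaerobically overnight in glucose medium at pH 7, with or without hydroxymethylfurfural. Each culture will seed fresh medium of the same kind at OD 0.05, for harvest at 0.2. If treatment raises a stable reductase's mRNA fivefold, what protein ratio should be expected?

The overnight corresponds to the donor rat, and provides a fraction f = 0.25 of the harvest. Untreated overnights accumulate acetaldehyde and can induce such enzymes more strongly than treated ones. For mRNA ratio r, and treated and control inoculum levels T and C relative to growing controls, the protein ratio is [fT + (1 − f)r] / [fC + (1 − f)]. Illustrative values of T = 2 and C = 13 give about 1.1, easily mistaken for translational repression.

The ratio may thus fall far below five simply because the control inherits enzyme, even with matched media and no classic stationary-phase signature. Since the evidence is indirect, measure T and C separately. Then resample after log2[(C − 1)/0.1] exponential doublings, seven in this illustration, when the ratio should approach five.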